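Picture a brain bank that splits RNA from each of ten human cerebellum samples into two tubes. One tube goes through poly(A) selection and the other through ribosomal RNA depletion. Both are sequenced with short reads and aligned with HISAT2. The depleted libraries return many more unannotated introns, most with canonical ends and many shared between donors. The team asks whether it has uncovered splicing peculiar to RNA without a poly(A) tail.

You might find that agreement between donors persuasive. But donors share repeats, and HISAT2, like STAR, splits mismatched reads between neighboring copies, producing false introns with respectable motifs and overhangs. Depletion preserves repeat-rich intronic RNA, so expect a severalfold larger share of these alignments.

Ask instead whether a junction's two ends resemble each other, and how often those sequences occur in the genome. EASTR tests both. Run it before assembly, drop what it flags, and compare the tubes again. Flags mean probable artifacts, so check that they score poorly in SpliceAI.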